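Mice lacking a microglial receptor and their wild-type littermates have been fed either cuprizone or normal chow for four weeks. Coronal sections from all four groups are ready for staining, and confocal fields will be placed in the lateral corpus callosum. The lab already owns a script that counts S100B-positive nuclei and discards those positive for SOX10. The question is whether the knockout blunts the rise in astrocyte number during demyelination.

The right stain follows from tracing how astrocytes become counts.

Start by dividing the astrocytes in a field into four classes: G have only GFAP, S have only S100B, B have both, and U have neither. The true number is N = G+S+B+U.

The script returns S+B, so it falls short by G+U. Discarding SOX10-positive cells removes oligodendroglia but does nothing to that deficit.

Next, ask whether G is small. At the demyelinating midline it is nearly negligible. In the lateral callosum it can be around a third of GFAP-positive cells, and somewhat more on normal chow. The evidence for these proportions is narrow, and they may differ in a knockout.

Now suppose some G cells begin expressing S100B. They move into B, and the count rises while N stays constant. Conversely, new G cells raise N without changing the count. A genotype effect could therefore be either manufactured or concealed.

It follows that the classes must be measured before the marker is chosen. Co-stain spare sections from all four groups for GFAP, S100B, SOX10 and DAPI. At one fixed lateral position, count G, S and B among SOX10-negative cells, and calculate:

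S100B coverage = (S+B)/(G+S+B)

GFAP coverage = (G+B)/(G+S+B)

Because U is unobservable here, true coverage can only be equal or lower. Take the marker with high, comparable values across genotypes and diets. For demyelinated lateral fields, expect GFAP to beat S100B despite the convenience of the existing script.

GFAP lies outside the nucleus, so the scoring must change too. Segment nuclei in three dimensions, examine a shell around each, and demand continuity with a soma or emerging processes to reject neighboring fibers. Compare with blinded manual counts in every group, and count by hand if they disagree.

Finally, reactivity can move cells into the GFAP-positive classes. Report marker-positive astrocytes, and seek confirmation with locally validated ALDH1L1 before claiming that the knockout changes N.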